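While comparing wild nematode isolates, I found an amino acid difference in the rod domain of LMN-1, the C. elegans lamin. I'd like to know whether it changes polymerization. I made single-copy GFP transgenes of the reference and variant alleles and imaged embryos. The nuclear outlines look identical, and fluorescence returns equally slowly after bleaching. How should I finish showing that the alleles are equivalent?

Add two strains, one per allele, with the CaaX cysteine mutated to serine to prevent farnesylation. LMN-1's lipid tether could supply the sharp outline and slow recovery even if polymerization is weak, so your observations share one blind spot.

Image and bleach all four strains at the same stage, matching cell type, compartment and expression. Compare tethered with tethered and untethered with untethered. If the variant is more mobile or cytoplasmic only in the latter pair, the tether probably hid a defect. This is extrapolated from limited fly work, so let that pair guide your claim.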